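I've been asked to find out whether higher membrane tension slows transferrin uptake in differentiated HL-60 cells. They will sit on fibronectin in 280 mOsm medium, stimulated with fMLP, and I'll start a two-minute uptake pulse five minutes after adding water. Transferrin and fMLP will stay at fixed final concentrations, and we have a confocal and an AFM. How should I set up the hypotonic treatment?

Diluting the label would be the obvious worry, but its final concentration is fixed.

What bothers me more is that I control one quantity and want to draw conclusions about another, with a living cell in between. A system that compensates can absorb a sizeable push with little outward change, and respond only once its capacity runs out.

Here the push is water, and the cells may absorb it by unfolding spare membrane or regulating their volume, though the mechanism isn't established. If I choose too mild a dose and uptake stays the same, I'll declare it insensitive to a tension increase that I never produced.

Tension doesn't rise in proportion to dilution. Stimulated HL-60 cells can keep their tether force and polarity at 140 mOsm, whereas at 70 mOsm force rises and polarity collapses. Labs differ on this, so I need to find the dose for our cells.

I'll pilot one, two and three volumes of water, giving 140, about 93 and 70 mOsm. I'll image first, taking persistent leading edges as a hint of buffering. Then I'll pull tethers from the same cells before and five minutes after dilution, using a concanavalin A-coated cantilever and rejecting traces with multiple steps or tethers lasting over 15 seconds. The uptake experiment gets the mildest dose that reproducibly raises force within cells.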